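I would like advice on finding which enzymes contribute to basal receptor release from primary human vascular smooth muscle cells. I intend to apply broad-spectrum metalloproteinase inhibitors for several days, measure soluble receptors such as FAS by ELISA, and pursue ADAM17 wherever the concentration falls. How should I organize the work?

Soluble receptor builds up through every release route operating during your incubation. For FAS in these cells, BB-94 and GM6001 hardly reduce that total, although ADAM17 knockdown reduces it, so your selection rule could lose a contributor. The explanation is unresolved, and other receptors may behave differently.

Wherever inhibition is slight, a reasonable next step is to compare two separate ADAM17 shRNAs with a non-targeting control. Check protein depletion, collect medium over 72 hours, and divide the amount of receptor by cell number. Pursue ADAM17 wherever both shRNAs lower release, without yet claiming cleavage.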